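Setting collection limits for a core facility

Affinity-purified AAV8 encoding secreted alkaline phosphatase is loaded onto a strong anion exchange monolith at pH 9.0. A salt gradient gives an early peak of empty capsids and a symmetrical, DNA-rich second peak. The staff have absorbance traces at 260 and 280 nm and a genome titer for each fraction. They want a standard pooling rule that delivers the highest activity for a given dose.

Establish resolution before drawing boundaries. A symmetrical peak can conceal full capsids whose VP1 N-terminus has moved outside the shell. They have normal genomes and density, so CsCl cannot remove them, and they show little extra deamidation. Whether the column separates them depends on magnesium.

Equilibrate and wash in 20 mM Tris-HCl, pH 9.0, containing 10 mM MgCl₂, 1% sucrose and 0.001% poloxamer 188. Omit magnesium only from the feed diluent. Elute linearly to roughly 250 mM NaCl while holding magnesium constant. The altered particles should now follow the main peak separately. If they do not, compare 2, 5 and 10 mM in small runs, without presuming that the lower levels work for AAV8.

Define the pool by elution position, leaving out the late peak. Its mixture of empty and full capsids makes A260/A280 an unreliable guide. Neutralize without delay, because days in alkali make normal capsids elute later.

Reinjected fractions should return at their original conductivities. Measure their dose responses too, because the late particles' lower potency rests on marginal evidence from one cell line.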